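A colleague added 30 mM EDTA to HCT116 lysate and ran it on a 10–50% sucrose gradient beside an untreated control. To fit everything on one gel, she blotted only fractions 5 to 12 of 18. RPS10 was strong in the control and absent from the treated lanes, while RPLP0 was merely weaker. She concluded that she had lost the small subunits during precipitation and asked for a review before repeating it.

The missing RPS10 is probably in fractions 1 to 4. In human lysate, 30 mM EDTA appears to remove essentially all of this protein from the small subunit, leaving it near the top of the tube. RPLP0 comes partly off the large subunit, which would explain its weaker bands. Repeating the precipitation on the same fractions would fix neither problem.

She should first extract RNA across both gradients and use 18S and 28S rRNA, together with absorbance, to find the subunits. The control positions will not transfer, because EDTA-treated subunits loosen and sediment more slowly. She should then blot all 18 fractions, including the loading zone, alongside input.

If polysomes and 80S ribosomes have collapsed, the rRNA is intact, and full-length RPS10 sits in light fractions without 18S, release is the likely explanation. This check matters because the evidence for RPS10 loss is qualitative and may not carry over to every line or buffer. She can keep RPS10 for the control, but any replacement for the treated sample must be shown to follow 18S.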